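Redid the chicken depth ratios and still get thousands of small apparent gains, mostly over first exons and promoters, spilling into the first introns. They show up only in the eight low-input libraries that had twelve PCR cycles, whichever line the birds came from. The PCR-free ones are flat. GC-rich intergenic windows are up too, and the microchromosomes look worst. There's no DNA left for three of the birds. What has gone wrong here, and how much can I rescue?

This is almost certainly GC bias from library amplification, since chicken promoters and microchromosomes are GC-rich. Large copy number changes should be recoverable, but small ones at extreme GC may not be.

1. Remove duplicates and fit depth against GC separately for each library, using loess or deepTools correctGCBias.
2. Call again in 10 to 50 kb windows, comparing the amplified libraries with each other and masking GC extremes. Success means the microchromosomes flatten.
3. Require split reads, discordant pairs or allele balance to support small gains.
4. Remake the five with remaining DNA, PCR-free if possible, and use them to test the correction. If DNA is too scarce, save it for ddPCR.

Keep the other three for SNPs and large events, reporting their GC-rich regions as uncallable.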